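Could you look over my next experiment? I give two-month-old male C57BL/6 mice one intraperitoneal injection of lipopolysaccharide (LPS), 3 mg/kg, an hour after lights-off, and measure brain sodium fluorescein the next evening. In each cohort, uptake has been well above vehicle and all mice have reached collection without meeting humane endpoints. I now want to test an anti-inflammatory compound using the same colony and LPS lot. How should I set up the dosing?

Keep your single injection. Trouble arises when one dose gives too little leak and a higher one kills mice. In that case, 2 mg/kg on two consecutive evenings is worth trying, though reports are mixed and you would need to pilot it. Your dose already gives reproducible leak with full survival, so you have a usable window.

Randomize mice to LPS or vehicle, each with or without compound, and hold timing constant. Continue welfare monitoring, confirm that LPS alone still raises serum-normalized uptake, and test whether the compound reduces that rise.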